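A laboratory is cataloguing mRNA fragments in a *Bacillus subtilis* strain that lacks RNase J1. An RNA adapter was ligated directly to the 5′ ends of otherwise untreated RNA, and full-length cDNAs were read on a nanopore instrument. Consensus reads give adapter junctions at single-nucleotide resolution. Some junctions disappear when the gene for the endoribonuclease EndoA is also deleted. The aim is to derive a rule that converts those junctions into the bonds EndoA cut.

Move the first strong junction of each cluster 2 nt upstream to estimate +1, the first nucleotide after the cut. This rule follows from how a fragment becomes readable.

The ligase needs a 5′-monophosphate, but EndoA leaves a 5′-hydroxyl, so fresh products are invisible on any sequencer. In this strain, an unidentified activity removes two nucleotides and exposes a monophosphate. If the fragment originally began at position c, counting along the transcript, its junction appears at p = c + 2. The broken bond therefore lies between p − 3 and p − 2.

Trimming can recur, so one cut can give several junctions. Guanosine at +6 tends to give only the 2-nt shift, a pyrimidine gives shifts of 2 and 4 nt, and adenosine adds shifts of 5 nt or more. These preferences may partly reflect fragment stability.

The offset holds at many EndoA sites, but each assignment needs checking:

1. Divide each count by the 90% winsorized mean of the downstream 50 nt, omitting the nearest two. Begin with ratios above 7.5 and more than 10 reads per million coding-sequence reads. Examine neighbors before merging them.
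2. Find c independently by end-enriched sequencing with cDNA circularization, which ignores 5′ chemistry.
3. Map the upstream fragment in a strain lacking the four known 3′ exonucleases, removing its 3′ or cyclic phosphate before ligation. It should end at c − 1, however far its partner was trimmed.
4. Compare the maps. Ends at c − 1 and c, with direct ligation starting at c + 2, indicate a trimmed hydroxyl end. Abutting ends that both ligate directly indicate an untrimmed cut.
5. Confirm that deleting EndoA removes original and shifted ends after normalization to local RNA abundance.

The fraction trimmed is unknown, so junction counts cannot be converted into absolute cleavage efficiencies.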